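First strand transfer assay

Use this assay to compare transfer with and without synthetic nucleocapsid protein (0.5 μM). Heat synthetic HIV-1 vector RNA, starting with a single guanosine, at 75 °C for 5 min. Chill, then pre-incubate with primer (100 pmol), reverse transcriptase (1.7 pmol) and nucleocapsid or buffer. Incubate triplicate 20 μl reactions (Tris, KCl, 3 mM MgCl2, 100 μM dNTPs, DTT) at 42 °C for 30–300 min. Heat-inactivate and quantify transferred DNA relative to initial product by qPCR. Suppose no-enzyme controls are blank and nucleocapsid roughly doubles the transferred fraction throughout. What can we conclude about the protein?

Transfer requires the newly made minus-strand strong-stop DNA to leave the 5′ end of the RNA, anneal to the repeat sequence at the 3′ end and be extended. The blank no-enzyme controls show that the qPCR signal depends on reverse transcription.

Could nucleocapsid simply improve priming, giving more DNA of every kind? That would raise both the initial and transferred products, and taking their ratio accounts for it. Both arms also share the same RNA, heat treatment and enzyme input, so those do not explain the difference. The increase fits the protein's activity as a nucleic acid chaperone, which loosens hairpins such as TAR and helps complementary strands anneal, although the assay does not resolve the individual steps. Because the advantage persists from 30 to 300 min, it is more than a brief head start.

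We can conclude that 0.5 μM nucleocapsid promotes first strand transfer on this RNA, roughly doubling its efficiency under these conditions.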